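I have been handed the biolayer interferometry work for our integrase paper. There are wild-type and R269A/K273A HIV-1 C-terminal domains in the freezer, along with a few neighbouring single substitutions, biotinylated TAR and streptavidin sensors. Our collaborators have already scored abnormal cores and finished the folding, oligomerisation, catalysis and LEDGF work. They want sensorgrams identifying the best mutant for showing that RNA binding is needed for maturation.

Before booking the instrument, I need to consider what else touches these residues. INI1/SMARCB1 does, through Rpt1, and both R269A/K273A and K264A/K266A weaken it about as much as RNA. A flat TAR trace would tell half the story. The finished controls cannot supply the rest, since LEDGF binds elsewhere and the others do not probe this contact.

So I need INI1 sensors too. I will make His-SUMO-INI1 183–304, as 183–265 binds poorly. I also want W235F, which should bind both partners, and W235E, which should bind neither.

I will titrate wild type on each surface and compare mutants below saturation. Both buffers get about 100 mM NaCl. Raising that to 500 mM to reduce sticking would suppress RNA binding while leaving INI1 binding intact. These conditions come from Alpha assays, so I must check that my controls behave on sensors.

Taking reference sensors as background, I will calculate (mutant − background)/(wild type − background) separately for each partner.

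Next I will premix wild-type domain with increasing free TAR before dipping INI1 sensors, then reverse the roles. Four-parameter fits should give comparable IC50 values, with little competition from an unrelated stem-loop. I will not present those as affinities.

After that come full-length pull-downs. I will also ask our collaborators to blot equal amounts of their particle lysates for INI1, ideally with W235E or R228A as a control that lacks it.

A mutant qualifies only if TAR binding drops while INI1 binding stays with wild type and W235F, allowing for replicate variation. I know of none that does. Removing INI1 offers no shortcut, because that impairs particle production, and partners such as SAP18 could matter too. Without a separating mutant or independent evidence, our paper can say that maturation depends on this surface, but cannot single out RNA.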